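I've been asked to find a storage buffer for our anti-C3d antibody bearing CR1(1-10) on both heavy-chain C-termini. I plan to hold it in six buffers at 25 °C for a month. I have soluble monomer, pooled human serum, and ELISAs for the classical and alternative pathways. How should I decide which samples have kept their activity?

The molecule has two linked working parts, and it's tempting to define healthy as twice one part. But linked parts can help each other hold on to closely spaced targets. Where they do, a molecule can lose most of its potency and still meet a standard based on counting.

Here the parts are CR1 units and the targets are clustered C3b. Accepting twofold could make me recommend a buffer in which the protein gets clipped.

The intact fusion should beat the monomer about 6- to 12-fold in the alternative pathway, probably by binding C3b bivalently, but only about twofold in the classical. I'll run both, with fresh fusion alongside, and calculate monomer IC50 over fusion IC50 in molar terms on each plate. My provisional windows will be 4–15 and 1–3, respectively. Any sample with an alternative-pathway ratio of 1–3 gets checked for clipping, even if its classical result passes.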